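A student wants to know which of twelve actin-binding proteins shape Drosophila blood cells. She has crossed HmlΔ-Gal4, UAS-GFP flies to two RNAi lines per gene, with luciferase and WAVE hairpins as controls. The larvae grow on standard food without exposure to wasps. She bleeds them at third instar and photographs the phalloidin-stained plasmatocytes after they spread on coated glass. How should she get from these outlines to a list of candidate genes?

The procedure follows from the events that connect a hairpin to an outline.

First, Gal4 must switch on the hairpin in the cell being measured. The hairpin removes messenger RNA, and the existing protein then has to decay or be diluted. A useful driver must therefore act in the right cell, strongly enough and for long enough.

This requirement causes trouble in wasp-induced lamellocytes. HmlΔ-Gal4 is off in those cells, and atilla-Gal4 starts only as they differentiate. For them one chooses Tep4-Gal4, which acts in progenitors and is stronger than atilla-Gal4 in the lamellocytes themselves. This student, however, measures plasmatocytes from uninfested larvae. HmlΔ-Gal4 is active in these cells through larval life, so her driver is suitable.

Second, losing the protein must change the outline. Plasmatocytes spread by extending branched actin built by WAVE and Arp2/3, and they become spiky without it. Lamellocytes keep their shape after those knockdowns and need frl, Rac2 or Cdc42 RNAi as a control. For her cells, WAVE is the right choice.

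Third, the change must become a number. A circle has area πr² and perimeter 2πr, so 4π × area / perimeter² equals one. Spikes add much perimeter and little area, which lowers this circularity.

She can therefore proceed with her existing crosses.

1. Compare only samples with matching rearing temperature, coating and spreading time.
2. Trace isolated GFP-positive cells in the phalloidin channel.
3. Calculate area and circularity, and summarize them for each independent bleed.
4. Verify that WAVE RNAi lowers circularity relative to luciferase RNAi.
5. List genes for which both hairpins shift shape in the same direction.
6. Stain for the target, where an antibody exists, before accepting a negative result.

The resulting list identifies candidate regulators of plasmatocyte shape.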